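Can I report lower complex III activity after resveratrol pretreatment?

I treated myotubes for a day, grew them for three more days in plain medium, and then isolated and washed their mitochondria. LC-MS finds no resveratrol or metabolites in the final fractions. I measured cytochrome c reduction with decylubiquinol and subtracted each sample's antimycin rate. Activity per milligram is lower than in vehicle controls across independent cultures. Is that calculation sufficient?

Yes. Subtraction can mislead when a redox-active compound is in the cuvette, where it may raise the antimycin-insensitive rate while the total holds steady and so imitate inhibition. You would then need to plot both rates beside their difference to see which moved.

Your fractions contain no detectable resveratrol or metabolites, and you added none to the assay, so that cause is absent. Subtract as usual and report the group difference with a confidence interval across cultures. Describe it as lower complex III activity following pretreatment, since you did not test direct inhibition.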